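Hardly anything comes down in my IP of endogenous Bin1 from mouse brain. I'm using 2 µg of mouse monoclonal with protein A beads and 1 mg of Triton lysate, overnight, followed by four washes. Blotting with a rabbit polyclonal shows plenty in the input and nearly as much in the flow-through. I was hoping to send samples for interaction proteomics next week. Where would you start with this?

Check the monoclonal's isotype first. Mouse IgG1 binds protein A poorly, so my best bet is switching to protein G or anti-mouse IgG beads. Your flow-through points to failed capture rather than washing losses.

Compare these side by side, checking eluates for heavy chain by Ponceau:

- Try the monoclonal on both A and G. Little heavy chain with A confirms the bead problem.
- Try 2 to 5 µg of the rabbit polyclonal on A. If only this works despite good monoclonal capture, the monoclonal's epitope is probably hidden or isoform specific. In that case, align its entire immunogen with the brain Bin1 isoforms, since it may include spliced sequence they lack.
- Try 5 µg of monoclonal on G with 0.5 mg lysate, since abundant Bin1 may saturate the antibody.

Use light chain specific secondaries, because heavy chain runs near the smaller isoforms. Hold the proteomics until you see clear enrichment over matched IgG.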